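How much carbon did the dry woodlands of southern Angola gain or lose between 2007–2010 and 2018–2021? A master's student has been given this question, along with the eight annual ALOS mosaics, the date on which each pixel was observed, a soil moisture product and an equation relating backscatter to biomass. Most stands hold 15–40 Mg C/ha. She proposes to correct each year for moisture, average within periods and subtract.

**Question 1. Why might her proposal mislead her?**

A mosaic is stitched from paths recorded on different days. Wetter late paths tend to imitate growth, and wetter early ones imitate loss, often exceeding real regional trends. Yet the delivered stripes may correlate poorly with soil moisture, probably partly because the provider has modified the images. Her correction can therefore leave them behind, and averaging only softens them.

**Question 2. What should she do instead?**

She should find anomalous acquisitions through their pairings and give them less influence.

First, she coarsens linear power to one hectare and makes 16 maps, one per early–late pair, of 100 × (late − early) / (early × years elapsed). She takes a window 240 km across track by 90 km along, and separates each map into path combinations using the days between observations.

For each piece, she finds the first quartile, the third quartile and the fraction of woodland pixels (above 10 Mg C/ha) exceeding the median change of all pairs. A piece is flagged when any of these falls outside the central 80% of values from all pieces and pairs in the window. She slides the window a third of its size at a time, discarding an area from a pair if most windows covering it flag it.

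Next, she averages full-resolution backscatter and dates within periods, using surviving pair counts as weights. A year keeping four pairs counts four times as much as a year keeping one. Finally, she converts to biomass, subtracts and divides by each pixel's time span. She models weighted standard error against backscatter at stable sites and propagates it together with calibration error.

**Question 3. How far can she trust the result?**

The settings come from one region, and nobody should assume a particular accuracy gain. She should look for faded seams, quiet stable sites and clearings that still show, then vary the window and cutoffs and consider omitting badly striped years. Screening cannot reveal bias spanning a whole period, composites can hide short disturbances, and saturation at about 50–75 Mg C/ha excludes dense forest.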